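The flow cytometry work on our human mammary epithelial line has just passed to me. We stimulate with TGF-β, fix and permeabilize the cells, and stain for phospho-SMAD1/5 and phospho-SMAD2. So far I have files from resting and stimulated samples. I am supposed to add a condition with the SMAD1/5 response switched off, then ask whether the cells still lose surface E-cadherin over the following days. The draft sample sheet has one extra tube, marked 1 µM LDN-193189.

That one tube will probably give me a partial block. The concentration is enough against BMP4, but TGF-β keeps producing some phospho-SMAD1/5 in its presence, whichever instrument reads it. The suggested reason, still unconfirmed, is that ACVR1 can bring SMAD1/5 next to TGFBR1 even with its own kinase disabled. What I most need is 0.125–0.25 µM SB-431542 in the same culture as the 1 µM LDN-193189. Such light TGFBR1 inhibition should clear the rest at little cost to SMAD2.

First I will sample several times around one hour to locate the maximum, since a late harvest could flatter any inhibitor.

Next I will expand the sheet. It needs resting cells, then TGF-β with vehicle, with LDN-193189, with low SB-431542, with both, and with 10 µM SB-431542 to show what losing both arms looks like. Two BMP4 samples, one with LDN-193189, will tell me whether the compound works.

For each antibody I will take background-corrected median fluorescence and compute (inhibited − resting) / (TGF-β with vehicle − resting). I have no dependable figure for what LDN-193189 leaves behind, so this will supply my own. The doses were worked out in only a few mammary lines, which means I must also run an SB-431542 dilution series in the combination. I want the first dose on the way up at which the SMAD1/5 ratio reaches zero while the SMAD2 ratio is still near one.

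Then I will use qPCR to see that ID1 and ID3 have lost most of their induction and JUNB has kept its own. Weaker JUNB would tell me to back off the SB-431542.

Finally, E-cadherin cannot stand in for the phospho-stain. LDN-193189 by itself can hinder epithelial-to-mesenchymal transition without abolishing phosphorylation. If possible, I will back up the phenotype with a SMAD1 and SMAD5 double knockout, as protein left after a knockdown could hide an effect.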